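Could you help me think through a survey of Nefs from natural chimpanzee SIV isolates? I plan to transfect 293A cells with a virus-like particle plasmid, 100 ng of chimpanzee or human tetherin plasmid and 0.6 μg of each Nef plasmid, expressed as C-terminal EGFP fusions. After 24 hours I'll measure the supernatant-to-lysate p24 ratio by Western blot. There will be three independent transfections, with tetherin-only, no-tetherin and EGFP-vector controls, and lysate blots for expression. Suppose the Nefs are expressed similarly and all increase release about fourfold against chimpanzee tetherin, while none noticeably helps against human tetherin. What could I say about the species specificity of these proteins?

Your tag deserves a thought, since EGFP, at about 27 kDa, roughly doubles Nef's size. However, a C-terminal fusion leaves the myristoylated N-terminus free, and the fourfold rescue against chimpanzee tetherin shows that these proteins work. To mislead you, the tag would have to abolish activity against only human tetherin in every isolate, which is unlikely.

I also wondered whether tetherin could overwhelm Nef. You supply six times as much Nef plasmid by mass, and both tetherins get the same dose. Human tetherin would need to be much more abundant, or barely restrict release, to hide a comparable rescue. Your lysate blots and the tetherin-only versus no-tetherin comparison cover those possibilities. A fourfold change is well within a Western blot's reach, although an effect of roughly 20 to 30% could be missed.

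You can say that these Nefs are species specific in this assay: they counteract chimpanzee tetherin, increasing release about fourfold, with no detectable antagonism of human tetherin. That fits the absence from human tetherin's cytoplasmic tail of a five-residue segment needed for Nef sensitivity, although your experiment doesn't itself map the determinant.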